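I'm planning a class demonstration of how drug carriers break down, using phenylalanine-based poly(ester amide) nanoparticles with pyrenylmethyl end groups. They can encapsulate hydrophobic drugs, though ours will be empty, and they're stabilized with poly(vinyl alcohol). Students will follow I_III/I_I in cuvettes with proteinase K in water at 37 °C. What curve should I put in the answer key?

With empty particles, you can forget the common worry about a drug's own fluorescence.

Be careful about predicting a probe's starting environment from what a material can carry. A probe reports only its immediate neighbourhood, which may be quite unlike the nominal interior. If you guess that wrongly, even the sign of your prediction can be wrong.

The natural key would show the ratio falling as pyrene leaves an oily core, and it would penalize students with correct data. These intact particles already read about 0.61, against 0.63 for free pyrene in water. Polar backbone groups, absorbed water or labels at the surface may be responsible.

Draw a rise of roughly 10%, to 0.67–0.69, with a peak at around 9.5 hours and a possible partial fall to 0.65. That timing assumes about 6.5 µg/mL particles and 167 µg/mL enzyme. Beforehand, confirm the direction for your batch with 2 mM NaOH for 24 hours at 37 °C. Have students read I(387)/I(376) on intact particles, then in shifts, and plot the increase against an enzyme-free control. Ask them for time to the peak as their measure of rate, and tell them that breakdown is still incomplete at that point.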